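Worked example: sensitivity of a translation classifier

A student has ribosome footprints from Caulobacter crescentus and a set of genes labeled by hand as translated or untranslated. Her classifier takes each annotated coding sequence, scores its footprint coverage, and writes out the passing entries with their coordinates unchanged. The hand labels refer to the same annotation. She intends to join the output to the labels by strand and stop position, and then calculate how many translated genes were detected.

Every prediction here is a complete annotated coding sequence. The classifier accepts or rejects genes, but it never chooses a start site, and this determines how much a matching stop can tell us.

Stop matching becomes misleading when a program searches for its own ORF boundaries. On bacterial data, callers such as Ribo-TISH often return a short in-frame piece of a gene, which shares the gene's stop and so earns full credit. Such output needs a length requirement, conventionally 70% reciprocal overlap. In this example, however, a prediction that shares a gene's stop also shares its start. The pair overlaps completely and would pass at any threshold.

The student should therefore proceed with her join, using replicon, strand and stop coordinate as the key and counting each gene once. Sensitivity is the number of matched translated genes divided by all genes labeled as translated. Specificity is the fraction of untranslated genes left unmatched. Accepted genes that carry no label remain unscored, since their status is unknown.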